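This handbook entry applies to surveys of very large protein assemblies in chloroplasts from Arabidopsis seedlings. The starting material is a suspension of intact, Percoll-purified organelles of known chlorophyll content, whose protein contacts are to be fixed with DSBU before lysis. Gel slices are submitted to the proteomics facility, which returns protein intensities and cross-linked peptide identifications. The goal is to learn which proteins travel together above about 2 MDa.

1. Treat chloroplasts (0.3 µg chlorophyll/µL) with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature. These bonds hold assemblies together during extraction.
2. Add one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. This step matters most, because fixed chloroplasts largely withstand digitonin, while dodecyl maltoside yields mostly smaller material.
3. Leave for 20 minutes at room temperature, then remove debris at 20,000 × g for two minutes.
4. Load 20 µg chlorophyll equivalents on a large-pore gradient gel, with 0.1% SDS in the cathode buffer. Omit Coomassie throughout, since SDS provides the charge.
5. Ramp from 0 to 100 V over 45 minutes, then to 460 V over 18 hours.
6. Compare summed iBAQ and cross-link counts per slice with a DSBU-free SDS lane, because staining can understate recovery and validation remains limited.
7. Confirm that known subunits cluster, and report apparent masses. Good recovery does not establish native structure or activity.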